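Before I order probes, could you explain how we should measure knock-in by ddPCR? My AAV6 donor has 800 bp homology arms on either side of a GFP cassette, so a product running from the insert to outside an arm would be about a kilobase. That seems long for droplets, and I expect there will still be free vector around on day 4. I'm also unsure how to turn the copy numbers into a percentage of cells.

Your kilobase junction product is workable. Put one primer in the cassette, one beyond the arm, and a FAM probe in the cassette, with a similarly sized HEX reference at a two-copy locus. Start with 50 ng DNA, 50 cycles and a two to three minute extension, optimizing annealing by gradient. Any restriction digest must spare both amplicons.

Free vector lacks the outside primer site, so should contribute little. Confirm that with an AAV-only control, and repeat around day 14.

Junction copies divided by reference copies gives the targeted allele fraction. For an autosomal target, 30% of alleles means 30 to 60% of cells, depending on biallelic integration. For a male X-linked target, double the ratio. To pin down cell percentage, genotype colonies or measure GFP after episomal expression fades.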